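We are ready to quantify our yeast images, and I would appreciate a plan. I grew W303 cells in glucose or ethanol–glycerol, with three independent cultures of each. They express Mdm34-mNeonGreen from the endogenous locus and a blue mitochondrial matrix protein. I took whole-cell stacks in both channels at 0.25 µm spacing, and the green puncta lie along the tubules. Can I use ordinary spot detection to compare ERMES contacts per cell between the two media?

Yes, you can. Reporter identity becomes a concern when the label is on the C terminus of Mmm1. That ER-anchored subunit forms puncta lacking both nearby mitochondria and partner subunits in around a quarter of cells, despite normal-looking growth and averages, so each punctum needs verifying. Your label is on Mdm34, and you have imaged mitochondria alongside it. This is already a suitable design, so proceed with the data you have.

1. Outline the cells that are fully contained in each stack, and use one rule for whether buds count with their mothers.
2. Detect green puncta in three dimensions, so that a punctum spanning neighbouring slices is counted once. Use consistent settings, and inspect a few cells from each medium by eye.
3. Make the usual overlay with the blue channel in individual slices. Include puncta that flank a tubule, since the complex is on the surface and your marker fills the interior. Keep the same distance allowance for all samples.
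4. Calculate the mean count per cell for each culture. Compare media using the cultures as replicates, and show the single-cell distributions too.
5. Check that the values are plausible. Around five or six in glucose and around nine in ethanol–glycerol would be unsurprising. These guides come from limited evidence, so rely on your own glucose cultures as the reference.
6. If any group is unexpectedly low, review its mitochondrial morphology and punctum intensities, and measure Mdm34 abundance before saying that it has lost tethers. Fewer, brighter puncta can hold the same amount of protein.

You can then report the result as ERMES contacts per cell, defined as Mdm34 foci associated with mitochondria. As with any such fluorescence count, it leaves out other tethers and does not directly show bridged membranes or lipid exchange. You need no additional strain for this comparison.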